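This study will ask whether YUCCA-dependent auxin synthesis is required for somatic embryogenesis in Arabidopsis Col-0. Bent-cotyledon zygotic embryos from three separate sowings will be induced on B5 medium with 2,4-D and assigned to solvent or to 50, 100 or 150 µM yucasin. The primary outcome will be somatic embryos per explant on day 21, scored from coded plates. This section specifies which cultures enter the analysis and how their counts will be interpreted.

The natural first choice is to treat from dissection and read zero embryos as an absolute requirement. However, immediate yucasin exposure can kill all explants, producing that zero regardless of auxin's role.

We will therefore analyze cultures given one inhibitor-free day before transfer to yucasin or solvent. Survival will be reported separately, and conclusions will rest on doses that leave explants alive. Directly plated cultures lacking both embryos and survival records will be classed as inconclusive and repeated. Since the lethality is sparsely documented, a pilot will compare survival under both timings.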